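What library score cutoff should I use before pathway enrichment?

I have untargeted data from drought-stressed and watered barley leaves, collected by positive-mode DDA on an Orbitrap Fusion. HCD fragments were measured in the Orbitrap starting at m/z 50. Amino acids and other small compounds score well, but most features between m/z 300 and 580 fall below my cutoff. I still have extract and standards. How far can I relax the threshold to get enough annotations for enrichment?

Leave the cutoff alone until you have checked your first mass. On the Fusion, HCD fragments heavier than about five times that value can be poorly detected, probably because they are transmitted inefficiently. Starting at 50 works on a Q Exactive, but here it may weaken everything above roughly m/z 250. Your enrichment would then favor pathways of small metabolites, and a looser threshold would add wrong annotations without restoring any fragments.

The ratio rests on limited evidence and other labs' results are mixed, so test it as you go.

1. Provisionally fix the first mass at 85, a practical compromise for metabolites mostly under m/z 600.

2. Multiply by five to estimate your useful ceiling, here about 425. This is a soft limit. If an essential fragment lies well beyond it, divide its m/z by five and try that start, such as 100 for a fragment at 500.

3. Decide whether you need anything below 85, such as the amino acid ions at 70, 72 and 84. Proline matters in drought work, so add and validate a scan or injection from 50 for precursors under 250. Very large precursors may need their own higher start.

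4. Run small, medium and large standards from 50, 70, 85 and 100 with identical collision energy and ion filling settings. Compare the absolute intensities of heavy fragments and remaining precursor. Ions that return at higher starts were lost to the scan range, even if the spectra looked overfragmented. Adopt the lowest start that retains what you need.

5. Tune collision energy only afterward. Try stepped normalized energies of 10, 30 and 50%, aiming for a precursor at 15–45% of the base peak.

6. View the new spectra head-to-tail against references over their shared range, judging the heavier compounds separately.

If the heavy ions recover, reacquire MS2 on pooled extract, annotate with your original cutoff, and then run the enrichment.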